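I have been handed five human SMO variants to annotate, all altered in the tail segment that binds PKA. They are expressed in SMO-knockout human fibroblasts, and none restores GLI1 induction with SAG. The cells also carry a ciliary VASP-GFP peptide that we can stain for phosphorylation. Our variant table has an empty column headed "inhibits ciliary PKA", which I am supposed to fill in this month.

The usual shortcut would be to enter "no" wherever GLI1 stays off, but transcriptionally dead SMO can still lower ciliary phospho-VASP. Mouse W622A/R632A/R633A does exactly that. So my column needs its own experiment. I will measure ciliary phospho-VASP over GFP after SAG and forskolin, with GLI1 in sister wells. Knockout and wild-type cells will set the range. Mouse A635S, designed to turn the pseudosubstrate into a substrate, will be my control for weakened suppression. Findings vary between labs and may not transfer to human cells, so I must check those controls first.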